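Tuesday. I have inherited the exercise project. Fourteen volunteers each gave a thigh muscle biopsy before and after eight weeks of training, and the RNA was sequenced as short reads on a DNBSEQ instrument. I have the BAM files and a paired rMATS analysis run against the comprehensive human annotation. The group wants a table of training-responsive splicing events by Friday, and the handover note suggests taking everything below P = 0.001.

What would that cutoff tell me? Only that counts shifted within people. Pairing handles differences between volunteers, but rMATS still takes its event templates from an annotation full of isoforms that muscle never makes. Those can lengthen the hit list considerably without one new read. Some extras will be real, while others will contain an absent path, perhaps fed by reads from overlapping transcripts. Even a tiny P value cannot tell me which.

So I need evidence for each path separately. I have no long reads, so I'll pool the before and after biopsies, protecting training-specific forms, and demand split reads at every defining junction. For cassettes, that means the skip and each inclusion junction individually, since their sum could hide a zero.

I'll also rerun these BAMs with isoforms supported at either visit, match by coordinates allowing swapped labels, and flag calls unique to the comprehensive run. Deleting them all would throw away real biology. This screen is unvalidated, so I'll report each run's unsupported fraction at several read minimums and request RT-PCR for our headline events.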